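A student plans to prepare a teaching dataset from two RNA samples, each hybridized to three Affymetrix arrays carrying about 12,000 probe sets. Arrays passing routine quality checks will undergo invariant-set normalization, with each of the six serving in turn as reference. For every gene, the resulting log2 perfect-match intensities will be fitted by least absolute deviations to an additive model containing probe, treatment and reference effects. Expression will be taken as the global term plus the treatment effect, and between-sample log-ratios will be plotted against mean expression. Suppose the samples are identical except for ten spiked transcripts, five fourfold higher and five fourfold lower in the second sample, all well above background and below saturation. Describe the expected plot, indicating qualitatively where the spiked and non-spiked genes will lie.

The plot should show a dense horizontal band of non-spiked genes centred on a log2 ratio of zero, with ten clear outliers. Taking the second sample relative to the first, five will lie near +2 and five near −2, each at its own mean expression. They may fall somewhat short of those values because perfect-match intensities include some background signal.

The non-spiked genes have the same abundance in both samples, so their ratios reflect only measurement error. Combining multiple probes across three arrays per sample keeps the band narrow, although it may be wider among weakly expressed genes.

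Could this much processing also flatten the real differences? That would require the normalization to mistake them for an array-wide bias, or the fit to discard them as outliers. Invariant-set normalization fits a smooth curve through probes whose ranks are similar between arrays. The spikes represent less than 0.1% of probe sets, and their changed ranks will largely exclude them from that set, so they have almost no influence on the curve. Least absolute deviations resists isolated aberrant readings, but a spike shifts essentially all of its probes in all three replicates. That consistent shift is captured by the treatment effect, which the fit does not shrink towards zero. Rotating the reference simply reduces dependence on any one array.

The fourfold changes will therefore survive processing and stand well clear of the unchanged genes.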